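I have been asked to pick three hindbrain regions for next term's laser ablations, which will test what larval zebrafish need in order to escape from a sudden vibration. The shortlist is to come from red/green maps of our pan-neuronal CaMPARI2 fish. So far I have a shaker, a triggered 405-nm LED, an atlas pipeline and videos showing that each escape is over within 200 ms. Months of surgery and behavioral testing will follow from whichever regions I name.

My shortlist will be only as good as the map, and the map depends heavily on when the LED fires. Flashing just after the swim, at 250 ms, tends to give weak labeling that varies between fish, so I could end up ablating regions that ranked highly by chance. Conversion works better about 500-750 ms after the stimulus, probably because calcium must build up and the indicator is slow to become convertible.

Labs have had mixed results with this, so I will first try onsets of 250, 500, 750 and 1,000 ms on about ten fish each, looking for strong, consistent enrichment in auditory regions chosen beforehand.

Unless that points elsewhere, I will start a 250-ms pulse at 750 ms, at about 1.1 W/cm², for 100 vibrations spaced 45 s apart. Controls get the same treatment, except that each pulse ends as the vibration begins. After registration, I will rank regions by log2(R / median control R), where R is red/green.

If known auditory and reticulospinal regions are not near the top, I will revisit the delay before naming any targets.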